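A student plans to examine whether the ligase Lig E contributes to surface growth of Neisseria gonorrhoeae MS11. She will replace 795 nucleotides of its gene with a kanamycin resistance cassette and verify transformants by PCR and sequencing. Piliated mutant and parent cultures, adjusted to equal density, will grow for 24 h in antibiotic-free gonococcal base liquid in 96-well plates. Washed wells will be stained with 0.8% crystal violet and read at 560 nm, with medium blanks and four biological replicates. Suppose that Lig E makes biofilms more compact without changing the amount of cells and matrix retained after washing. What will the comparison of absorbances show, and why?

Let's start with what the dye sees. Crystal violet binds cells and negatively charged matrix, including extracellular DNA. Once we dissolve the bound dye for reading, we have one number for retained material and no record of its arrangement. Medium blanks account for background staining of the plastic.

Could the cassette create a difference? Expressing resistance can cost a little growth, but there is no kanamycin in these wells to stress the cells, and the resistance enzyme has no obvious role in adhesion. To matter, it would have to change how much material remains, and we are supposing that amount is equal.

Next we have the washes, which also apply shear. A looser mutant film could shed more readily, turning an architectural difference into a biomass difference. However, our premise specifies equal cells and matrix after washing, so that route is closed too.

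Finally, might a compact film exclude stain? We would need a substantial part of it to remain inaccessible throughout staining. Crystal violet is small, 0.8% is a generous excess, and it should penetrate a thin, day-old film within ordinary staining times. Thorough solubilisation should likewise recover it from both strains.

We therefore expect essentially equal blank-corrected absorbances at 560 nm, because the same amount of material binds about the same amount of dye however tightly it is packed. That result would not show that Lig E has no role in biofilms. To see compaction, she would need confocal stacks comparing thickness and biovolume.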